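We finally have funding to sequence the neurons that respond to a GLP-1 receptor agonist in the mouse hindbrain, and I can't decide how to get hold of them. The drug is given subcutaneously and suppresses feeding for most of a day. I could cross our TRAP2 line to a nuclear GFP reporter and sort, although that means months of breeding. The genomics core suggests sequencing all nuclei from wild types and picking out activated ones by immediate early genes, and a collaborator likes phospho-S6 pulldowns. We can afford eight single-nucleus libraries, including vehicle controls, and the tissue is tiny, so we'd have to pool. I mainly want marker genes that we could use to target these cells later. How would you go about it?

I'd sequence wild-type nuclei, since you need stable cell-type markers and can get those without breeding.

1. Pilot Fos RNAscope at one, two and four hours, choosing the earliest strong response, because transcription can fade while feeding stays suppressed.
2. Run four drug and four vehicle libraries, each pooling about five injection-habituated mice, with sex balanced and food removed at dosing.
3. Microdissect the area postrema and nucleus tractus solitarius, snap-freeze, and sort NeuN-positive nuclei, aiming for 10,000 per library.
4. Score several immediate early genes per cluster, treating pools as replicates. Exclude those genes from clustering.
5. Validate markers against Fos by RNAscope, favoring those with existing Cre lines.

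TRAP2 sorting becomes worthwhile if responders prove too rare. Phospho-S6 pulldowns are cheaper for screening candidates, but mix cell types together.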